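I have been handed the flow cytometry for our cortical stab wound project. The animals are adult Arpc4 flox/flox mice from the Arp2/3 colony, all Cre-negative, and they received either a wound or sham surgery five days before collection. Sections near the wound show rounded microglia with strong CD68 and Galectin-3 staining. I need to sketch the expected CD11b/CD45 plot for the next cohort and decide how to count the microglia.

My first thought is that these cells should move toward higher CD45 and CD11b, but the colony makes me pause. When microglia develop without Arp2/3, they can look reactive while staying CD45-low, and some lose so much CD11b that an ordinary gate misses them. Would that apply here?

It would require the gene to have been deleted, and these mice carry no Cre. Their floxed alleles still supply Arpc4, so their microglia developed with a working complex. The rounding is a response to the wound, and I can use the usual injury plan.

1. I will sketch sham microglia as one CD11b-positive, CD45-low cloud. For wounded cortex, I will draw that cloud extending toward intermediate CD45, with CD11b maintained or raised. Infiltrating myeloid cells may appear at still higher CD45.
2. I will dissect matching pieces of cortex from perfused animals, weigh them and process both groups together. Keeping the pieces small matters, because distant healthy tissue would dilute the response.
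3. I will use single stains for compensation and fluorescence-minus-one controls to locate background, and I will add counting beads to each tube.
4. I will gate live, single CD45-positive cells and remove those carrying CD3, CD19, Ly6C or Ly6G. I will not require P2RY12, since injury can lower it.
5. I will draw the conventional CD11b-positive, CD45-low-to-intermediate gate and record CD45-high cells separately.
6. For each mouse, I will report cells per milligram and the median intensities of CD45 and CD11b, then compare wound with sham using the mouse as the replicate.

My remaining caution is the ordinary one for injuries. Monocyte-derived cells can lose Ly6C and overlap with reactive microglia, so any firm claim about origin would need fate mapping. For the count I was asked to make, I will go ahead with the standard gate.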